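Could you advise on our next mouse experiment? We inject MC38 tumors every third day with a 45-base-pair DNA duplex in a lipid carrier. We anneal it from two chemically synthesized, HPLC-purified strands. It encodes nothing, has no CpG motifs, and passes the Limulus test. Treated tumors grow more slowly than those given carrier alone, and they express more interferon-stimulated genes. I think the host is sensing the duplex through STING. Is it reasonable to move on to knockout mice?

Yes, go ahead with the genetic test. Double-stranded DNA of that length can activate cGAS and STING when delivered to the cytosol, and it needs no CpG motifs to do so.

I would hold off if you were injecting plasmid harvested from E. coli. That material can retain bacterial immunostimulants despite a clean Limulus result, which makes Triton X-114 extraction worthwhile before any work on mechanism. Your strands came from a synthesizer and never passed through bacteria, so that reason for extraction is absent.

Implant tumors in STING-deficient mice and wild-type littermates. Within each genotype, randomize animals to PBS, carrier alone, or carrier plus duplex, keeping your present dose and schedule. Have someone blinded to treatment measure the tumors, and collect tissue for interferon-stimulated genes at a fixed time after dosing.

Then test whether the duplex's effect relative to carrier differs between genotypes. Losing both responses in the knockouts would support your explanation. If activity remains, remember that the implanted cells still have their own STING gene.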